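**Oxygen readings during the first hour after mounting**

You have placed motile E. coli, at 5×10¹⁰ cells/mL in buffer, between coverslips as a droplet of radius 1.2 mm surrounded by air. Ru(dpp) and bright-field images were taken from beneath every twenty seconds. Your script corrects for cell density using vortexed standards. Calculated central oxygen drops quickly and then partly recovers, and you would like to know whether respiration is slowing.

**Diagnosis:** Suspect sedimentation first. At this density, oxygen penetrates roughly 400 µm, well short of the centre. Anoxic E. coli stop swimming and blanket the bottom coverslip, and the resulting dimming registers as recovery. Vortexed standards contain no such blanket, so your correction cannot be trusted there.

**Action:**

1. Segment the dense core from bright field anew in all frames, checking at high magnification that swimming has ceased.
2. Replace its values with the label "anoxic (inferred)". Leave coreless frames unmasked.
3. Bin the motile shell's background-corrected intensity I by distance from the air, and flag the packed outer band.
4. Compute c/c_sat = (I_anoxic/I − 1)/(I_anoxic/I_air − 1) from your standards, or use their empirical curve if quenching is nonlinear. Total only the shell.

**Interpretation:** Oxygen that falls to zero at the core boundary and climbs again inside is an optical artefact, because glass supplies none. Slower respiration should instead widen the oxygenated shell. The amount of dimming is unquantified, so use lifetime imaging if you need a direct central reading.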